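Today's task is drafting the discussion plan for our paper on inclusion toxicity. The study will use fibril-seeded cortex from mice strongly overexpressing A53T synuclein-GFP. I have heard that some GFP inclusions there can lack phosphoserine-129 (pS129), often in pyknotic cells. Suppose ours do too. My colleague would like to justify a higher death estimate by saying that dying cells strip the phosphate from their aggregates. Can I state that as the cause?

No. Missing pS129 can accompany pyknosis, but phosphate removal is just one candidate, alongside aggregates never phosphorylated, engulfed debris and condensed non-fibrillar GFP. I'll compare pyknotic fractions with and without requiring pS129. If the negatives increase the estimate, bind amyloid dye and aren't engulfed, I'll try GFP-based scoring, though even that wouldn't demonstrate removal. I'll also separate hosts, since late inclusions are mostly astrocytic and non-neuronal hosts survive far longer than neurons. The paper will give both estimates and describe the association, with phosphate loss offered only as a possibility.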